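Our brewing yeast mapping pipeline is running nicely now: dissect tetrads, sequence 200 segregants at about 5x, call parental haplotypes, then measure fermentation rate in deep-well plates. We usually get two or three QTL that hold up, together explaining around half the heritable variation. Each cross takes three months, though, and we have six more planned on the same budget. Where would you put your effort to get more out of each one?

I would trade sequencing depth for more segregants. About 1x is ample for calling haplotypes with a hidden Markov model, and your missing variation probably lies in smaller QTL that 200 strains cannot reliably detect. Downsample an existing cross to 0.5x and 1x to confirm that the calls and peaks hold, then aim for 400 to 500 segregants. Libraries will dominate the cost, so the saving depends on cheap preparation, such as reduced volume tagmentation.

To keep the labour manageable, switch to random spores if your strains allow clean haploid recovery, checking them by mating type PCR. Overlap the crosses too, sporulating the next while phenotyping the current one.

Next, look at assay repeatability. If it is above about 0.7, extra strains will help more than extra replicates. Otherwise, run duplicates on separate randomised plates, standardise the inoculum and put both parents on every plate.

If the parents are still negotiable, connect the six crosses through shared strains and analyse them jointly. Four parents crossed in every pairing gives exactly six, and tests each genome against three others.

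Should fermentation capacity cap you at 200, that joint design is your best gain. Meanwhile, rescan your finished crosses with the known QTL as covariates, which costs nothing and may uncover another locus.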